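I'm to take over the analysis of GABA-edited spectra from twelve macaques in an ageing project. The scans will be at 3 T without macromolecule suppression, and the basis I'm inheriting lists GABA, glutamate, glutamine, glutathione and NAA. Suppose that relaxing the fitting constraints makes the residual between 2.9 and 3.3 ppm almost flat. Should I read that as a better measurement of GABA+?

I can't until I know which component took up the leftover signal. Nothing in my basis represents the macromolecules at 3.0 ppm. In human spectra at 3 T, a GABA peak fitted with such a basis and allowed to widen can stretch across a separate feature at 3.2 ppm. The residual looks excellent, yet the estimates can follow grey matter fraction worse than those from untidier fits. For macaques that is a risk I need to check, and twelve animals are too few for a grey matter correlation to settle it.

I'll add a Gaussian at 3.0 ppm, with a full width at half maximum of 14 Hz and scaled to two protons, and report its sum with GABA. Since GABA may still widen, I'll draw the components, baseline and residual over the mean spectrum from 2.8 to 3.4 ppm. If the peak covers 3.2 ppm, I'll cap its linewidth, refit all twelve and see whether the animals change order.

I'll accept the relaxed fit only if its peak leaves 3.2 ppm alone and its baseline stays out of the peak.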